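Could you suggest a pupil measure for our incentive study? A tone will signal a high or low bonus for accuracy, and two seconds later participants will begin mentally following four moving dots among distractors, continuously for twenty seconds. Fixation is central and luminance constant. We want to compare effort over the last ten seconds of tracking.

A reward cue with a fixed wait makes me ask whether a sluggish signal will be read before it has caught up. That is probably why mean pupil size can miss last-moment preparation for a predictable target, and why such preparation is better measured as a slope from about −700 to +300 ms around onset.

The problem requires effort that has only just begun, however. Your window opens after ten seconds of continuous work, and the pupil responds within a second or two. Any sustained difference will have had ample time to appear in diameter.

Use ordinary mean size. Clean out blinks, average the last ten seconds, subtract the pre-tone baseline, and compare bonuses within participants.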